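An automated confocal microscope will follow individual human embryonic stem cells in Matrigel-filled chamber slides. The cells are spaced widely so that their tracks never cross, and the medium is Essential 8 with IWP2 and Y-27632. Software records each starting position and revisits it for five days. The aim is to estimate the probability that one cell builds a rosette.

Each track ends in early death, survival without a rosette, or a rosette. It follows that:

P(rosette) = P(survives seeding) × P(rosette, given survival).

Dividing rosettes by starting cells estimates this product, so every avoidable death lowers the apparent capacity of the line. Imaging more positions only makes that low estimate more precise.

The first factor depends on the medium. Wide spacing leaves each cell isolated in gel, and in albumin-free Essential 8, ROCK inhibition gives such cells incomplete protection. Supplying albumin as well lifts survival to roughly what 10% CloneR achieves, although the mechanism is untested.

Therefore, dissolve serum albumin in Essential 8 at 10 mg/mL (1%), filter it, and add Y-27632 to 10 µM and IWP2 to 2 µM. Use this both to suspend the cells before adding an equal volume of Matrigel and to cover the set gel. After one day, feed without albumin.

The gain is not seen in every laboratory. Verify it by tracking three chambers each of inhibitor alone, albumin alone, their combination, and CloneR.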